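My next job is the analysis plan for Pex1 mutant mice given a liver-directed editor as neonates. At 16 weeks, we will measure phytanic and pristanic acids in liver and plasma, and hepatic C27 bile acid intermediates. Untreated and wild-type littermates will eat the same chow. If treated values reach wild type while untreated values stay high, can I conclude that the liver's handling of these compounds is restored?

I'm inferring recovery from a few lipids, which goes wrong when an assayed pool is sustained independently of the repaired step. C26:0-lysophosphatidylcholine is the awkward example in these mice. It can stay high for months, without a known explanation, in a liver whose total C26:0 is almost normal.

Is anything on my list like that? Phytanic and pristanic acids derive from food and are broken down in peroxisomes, and all groups share a diet. The C27 intermediates are made in liver and shortened in its peroxisomes. These are the very pools known to respond to liver correction by this age, and my claim extends no further than them.

So the conclusion would stand. I'll keep the panel as planned, compare the three groups, and report rescue in the usual way.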